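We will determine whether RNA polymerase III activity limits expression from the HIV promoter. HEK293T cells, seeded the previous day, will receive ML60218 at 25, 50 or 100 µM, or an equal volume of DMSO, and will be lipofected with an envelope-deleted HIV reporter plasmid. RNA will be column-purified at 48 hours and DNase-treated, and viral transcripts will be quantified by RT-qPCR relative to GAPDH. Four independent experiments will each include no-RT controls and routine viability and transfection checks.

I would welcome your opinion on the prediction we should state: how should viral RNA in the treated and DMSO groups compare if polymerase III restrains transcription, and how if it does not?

If polymerase III restrains the HIV promoter, inhibiting it should relieve that restraint. GAPDH is transcribed by polymerase II, so it is a reasonable reference, and the DNase treatment and no-RT controls address plasmid carryover.

One might wonder about other targets at these doses. ML60218 inhibits human polymerase III with an IC50 of roughly 30 µM, so this is the range you need. To mislead you, a second activity would have to shift HIV RNA relative to GAPDH while leaving viability and transfection intact. Your checks cover the likeliest nonspecific effects, although they cannot exclude a selective one. That limits how firmly you can assign a mechanism afterwards, but it does not alter the direction your hypothesis predicts.

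State that, if polymerase III restrains transcription, viral RNA relative to GAPDH should be higher with ML60218 than with DMSO, rising from 25 to 100 µM or levelling off as inhibition saturates. If it does not, inhibiting the enzyme should give no increase, with treated values remaining near those of the DMSO group.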